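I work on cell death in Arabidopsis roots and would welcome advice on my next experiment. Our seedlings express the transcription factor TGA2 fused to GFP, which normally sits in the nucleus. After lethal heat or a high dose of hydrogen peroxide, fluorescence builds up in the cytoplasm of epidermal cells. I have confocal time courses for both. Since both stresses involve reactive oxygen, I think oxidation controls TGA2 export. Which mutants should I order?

Hold the order until you know whether TGA2 is being singled out. Heat might release many nuclear proteins while peroxide releases only a few, or the reverse, and your movies could look identical.

Obtain a line expressing a similarly sized relative, such as TGA5, with the same tag and promoter, and verify that it starts out nuclear. Image both lines under each stress, in the same root zone and at matching times before cells rupture. Subtract background and calculate C/(C+N), where C and N are the summed cytoplasmic and nuclear intensities. Compare changes with the spread among untreated seedlings, and confirm by fractionating the native proteins if your antibodies distinguish them.

Read heat and peroxide separately. TGA2 moving alone supports selectivity relative to TGA5, and that stress merits work with redox mutants. If both move, the response is not particular to TGA2. These relatives could share regulation, however, so follow that outcome with an unrelated soluble nuclear protein. To say the nuclei leak, you would need direct evidence, such as escape of an inert nuclear reporter.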